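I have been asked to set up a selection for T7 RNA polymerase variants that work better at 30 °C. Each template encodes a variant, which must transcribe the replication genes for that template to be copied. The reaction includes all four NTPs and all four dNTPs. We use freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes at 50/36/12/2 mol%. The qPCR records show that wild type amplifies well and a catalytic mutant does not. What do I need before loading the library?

My first question is whether a good variant's benefit stays with its own gene. That can fail when the enzyme makes a small molecule needed for replication. Even charged nucleotides can apparently reach neighboring liposomes and rescue inactive templates. For a nucleotide kinase, I would start with about 30 mol% cholesterol and measure that rescue by mixing separately loaded populations.

Here, though, every liposome already receives all the nucleotides. The advantage consists of long transcripts and the proteins translated from them, which do not cross an intact bilayer. I will keep our usual membrane.

That leaves the ordinary mock selection. I will premix wild-type and mutant DNA, encapsulate at low occupancy, and add DNase outside. Specific qPCR gives each template's amplification as E^(Ct_start − Ct_end), with E being the per-cycle factor. Dividing the wild-type value by the mutant value gives enrichment. If it is poor, I will lower the DNA concentration so that fewer templates share a compartment. Once replicates show useful enrichment and enough recovered DNA, the library goes in.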